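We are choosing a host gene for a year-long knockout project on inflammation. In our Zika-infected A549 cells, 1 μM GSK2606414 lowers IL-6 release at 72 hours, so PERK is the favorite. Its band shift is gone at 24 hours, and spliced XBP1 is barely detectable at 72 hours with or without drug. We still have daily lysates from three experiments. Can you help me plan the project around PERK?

Before committing the year, find out whether your IL-6 result points to PERK alone. Under these conditions, expect the inhibitor to weaken IRE1α phosphorylation partially at 48 and 72 hours, but not at 24. Your validation precedes that window, while your phenotype falls inside it. Faint late XBP1 splicing offers no reassurance, since it dies away, as ATF4 does, while the sensors are still phosphorylated.

1. Blot every day's lysates for PERK, phospho-IRE1α, total IRE1α and a loading control. The expected pattern rests on little replication, so let your samples decide.

2. Calculate R as phospho-IRE1α over total IRE1α, and percent inhibition as 100 × (1 − treated R / vehicle R). Compare paired log ratios by day, checking totals too.

3. If IRE1α falls, titrate at 72 hours and read both sensors. Do not budget on finding a selective dose, because titration has not separated them in this system.

4. Measure IL-6 after transient PERK depletion.

If depletion reproduces the decrease, proceed with PERK. If effective depletion does not, keep IRE1α and other drug targets under consideration.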